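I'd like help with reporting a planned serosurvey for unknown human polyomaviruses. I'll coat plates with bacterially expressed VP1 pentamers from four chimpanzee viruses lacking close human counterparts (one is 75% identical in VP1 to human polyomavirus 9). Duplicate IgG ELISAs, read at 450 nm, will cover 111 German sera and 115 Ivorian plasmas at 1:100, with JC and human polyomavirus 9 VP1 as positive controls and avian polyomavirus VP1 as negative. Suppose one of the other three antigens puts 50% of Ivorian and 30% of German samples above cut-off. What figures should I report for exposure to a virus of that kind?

Let's put the two panels side by side and ask what differs besides exposure. We have serum in one and plasma in the other, but at 1:100 the anticoagulant and fibrinogen should contribute little. More plausibly, the panels differ in total IgG and in antibodies to bacterial contaminants in our antigen. A cut-off based on German background would not cancel that in Ivorian samples. To explain the whole gap, background would have to push about 23 extra Ivorian samples over the line. We should see an effect that large on the avian VP1, provided it is prepared in the same way, so we can check the cut-off against that control within each panel.

Now let's ask whether known human viruses could supply the antibodies. At 75% identity, cross-reaction with human polyomavirus 9 is a serious possibility, but that concerns a different antigen from ours. Ours has no close human counterpart, and antibodies to the variable surface loops of VP1 are largely type-specific. Pentamers do expose some conserved surfaces, so weak cross-reaction is possible, but it is less likely to account for a third to a half of all samples. We can look for correlation with JC and polyomavirus 9 signals, and preincubate a subset with soluble human virus VP1s. Our positive controls show that the assay works, but they do not give us sensitivity or specificity for an unknown virus, so we have no basis for a numerical correction.

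With the avian control low in both panels, we should report the observed figures separately: 50% of Ivorian samples, with a 95% interval of roughly 41–59%, and 30% of German samples, roughly 22–39%. We should call them seroreactivity to that chimpanzee VP1 and state the cut-off. They are reasonable provisional estimates of exposure to an antigenically related, possibly undiscovered human polyomavirus in these panels, but they do not establish infection with the chimpanzee virus itself or national prevalence.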